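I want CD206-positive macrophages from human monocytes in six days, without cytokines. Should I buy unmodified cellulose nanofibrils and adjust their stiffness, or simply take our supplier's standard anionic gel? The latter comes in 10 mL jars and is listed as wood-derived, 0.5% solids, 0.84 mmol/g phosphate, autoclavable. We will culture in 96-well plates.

Buying by a family name such as "anionic" can be risky, because materials that share a charge needn't draw the same response from cells. The trouble arises when the name covers a less effective surface group. Commercial anionic cellulose is typically carboxylated, and gives about 40% positive cells where phosphate gives about 80%, for unknown reasons.

Your listing, however, specifies phosphate, at the very loading and concentration that work. Take the standard gel, since unmodified fibrils give only about 20%. Autoclave it, mix one volume of 10× PBS into 19 of gel, and add one volume of concentrated cells to 20 of that mixture. Then dispense, overlay with medium and culture as usual.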